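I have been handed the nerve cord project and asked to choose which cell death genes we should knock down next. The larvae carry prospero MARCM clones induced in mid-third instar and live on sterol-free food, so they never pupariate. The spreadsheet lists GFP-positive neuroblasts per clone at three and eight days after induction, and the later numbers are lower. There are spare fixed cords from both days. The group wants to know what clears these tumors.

Before choosing genes, I need evidence that anything is being cleared. After about a week in such larvae, late-induced prospero neuroblasts become quiescent-like, and many lose GFP while keeping Miranda. That alone could explain my spreadsheet.

I will stain the spare cords for Miranda, GFP, DNA and phospho-histone H3 and image them whole. With the green channel hidden, I will find contiguous three-dimensional clusters of supernumerary Miranda-positive cells and count every member, accepting nuclear staining. Uninduced larvae of the same age and diet will show me which solitary neuroblasts to exclude. Size will not help, since normal ones shrink too.

Only then will I reveal GFP and divide green cluster cells by all cluster cells, separately for each day. If that fraction falls while Miranda counts hold, we have lost label and the knockdowns have no basis. Rare mitoses and cytoplasmic extensions would support quiescence. If Miranda counts also fall, I will test for both death and differentiation.

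Cluster scoring lacks validation by lineage tracing, so I should confirm that both counts agree in young, fully labelled clones.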